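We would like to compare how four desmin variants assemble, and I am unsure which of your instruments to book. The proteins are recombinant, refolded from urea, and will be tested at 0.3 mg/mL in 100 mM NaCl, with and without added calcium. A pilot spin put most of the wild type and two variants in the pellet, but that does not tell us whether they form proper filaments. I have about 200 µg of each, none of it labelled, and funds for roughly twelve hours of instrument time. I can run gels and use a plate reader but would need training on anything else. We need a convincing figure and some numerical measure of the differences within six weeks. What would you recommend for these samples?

I would book the transmission electron microscope for negative staining. It distinguishes proper filaments from short precursors, bundles and aggregates, needs only a few micrograms of unlabelled protein, and gives you both the figure and the measurements.

Assemble 25 µL per condition at 37 °C for an hour, always alongside wild type. Three independent assemblies with and without calcium use just 45 µg of each protein. Fix an aliquot briefly in 0.1% glutaraldehyde, diluting to about 0.1 mg/mL in matching buffer, apply to glow-discharged carbon grids, and stain with 2% uranyl acetate. Avoid phosphate, which precipitates both calcium and stain.

Allow two hours for a pilot, eight for imaging and two in reserve. Ask for staff operation, since training could consume much of that. Collect overviews and close-ups at preselected positions, then measure about 100 widths per condition in Fiji and score the proportion of abnormal structures, treating each assembly as one replicate. Pair this with supernatant and pellet gels from the same reactions.

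Plate reader turbidity at 340 nm is a cheap addition if calcium causes bundling, while atomic force microscopy is a reasonable fallback if TEM is booked up. Run the pilot in the first fortnight to leave time for repeats.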